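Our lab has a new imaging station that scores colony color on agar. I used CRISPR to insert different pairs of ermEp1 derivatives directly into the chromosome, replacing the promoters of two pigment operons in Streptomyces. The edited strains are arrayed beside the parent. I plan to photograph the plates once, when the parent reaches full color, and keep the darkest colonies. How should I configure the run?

Configure it as a time lapse. Color records accumulated product, just as a flask titer does, so one photograph penalizes strains that start late and finish high. In liquid culture, these promoters can delay production by around half a day and extend it by days. Support for that figure is thin, and agar may differ, so let the images establish the timing.

Photograph triplicate plates every 3 h for at least four days, continuing until color stops rising. Subtract the background from a nonproducing colony and avoid saturation. For each strain, record the last colorless frame, the first colored frame and the plateau. Rank plateaus, then verify the leaders by extraction and dry biomass, because thicker colonies can look darker.

For those leaders, follow each promoter and its native counterpart with a reporter on the same agar. Subtract promoterless activity, divide by dry biomass and confirm with RNA. This separates timing from strength. Include singly edited strains and keep unequal pairs, since a strong promoter with a moderate partner can beat two strong ones.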